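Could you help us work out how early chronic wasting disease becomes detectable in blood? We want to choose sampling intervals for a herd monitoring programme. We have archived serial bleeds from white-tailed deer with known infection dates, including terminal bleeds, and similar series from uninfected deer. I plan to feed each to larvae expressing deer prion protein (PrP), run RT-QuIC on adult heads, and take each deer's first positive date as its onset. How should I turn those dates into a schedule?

Blood from infected animals makes PrP flies lose climbing ability and die sooner without giving detectable seeding in their heads. Brain gives both effects, but with blood your plan could yield no onset dates at all. Obtain them from the phenotype instead.

1. Pair each bleed with uninfected blood matched for anticoagulant, fraction and storage. Include buffer and a confirmed infected terminal bleed. Brain-spiked blood cannot replace that control.
2. Dilute samples 1:100 in buffered saline and add 250 microlitres to food holding third-instar larvae. Expose both PrP flies and non-PrP flies with the same driver. Transfer emerging adults to clean food at 25 °C.
3. Repeatedly test three vials of 15 age-matched, mated females per condition. Tap them down, wait a fixed time, and count those in fixed top and bottom zones. Calculate (N + top − bottom)/(2N), with N the total, and fit a slope against age for each vial.
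4. Count deaths three times weekly and compare with uninfected-blood controls by log-rank test.
5. Call a bleed presumptively positive if decline is significantly faster than with its control in PrP flies alone. Shorter survival supports this, and negative fly RT-QuIC never cancels it. Record no effect as not detected. Repeat if controls fail, climbing and survival conflict, or both genotypes suffer.
6. Since no validated cutoff exists, fix the minimum slope difference and follow-up period using several known infected and uninfected donors. Check that rule on a separate blinded panel before scoring your series.
7. Corroborate the earliest positives by feeding head homogenate from 40-day-old flies to fresh PrP larvae. The defect should transfer from PrP flies only. Confirm independently in donor material too, since this toxicity is not formally proved to be prions.

Treat each onset as lying between the last undetected bleed and the first positive one, and plan resampling to extend beyond the latest of those windows. Detection may be possible by about three months, but early effects are weaker. Keep the schedule provisional, because field sensitivity and specificity are unknown.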